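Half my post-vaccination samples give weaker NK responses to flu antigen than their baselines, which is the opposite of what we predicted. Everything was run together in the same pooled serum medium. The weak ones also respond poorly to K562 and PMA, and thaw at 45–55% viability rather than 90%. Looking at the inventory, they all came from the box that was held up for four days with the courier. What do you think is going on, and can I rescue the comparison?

Those cells were almost certainly damaged in transit, most likely by warming as the dry ice or shipper ran out. Poor viability and weak responses to both K562 and PMA point to generally unhealthy cells, so these samples tell you little about the vaccine. Ask for the temperature log and the condition of the box on arrival.

The best rescue is backup aliquots that travelled separately or never left the collection site. Thaw two or three alongside their delayed counterparts and matched baselines. If the backups are healthy, you have confirmed the cause and can rerun those pairs. If they are equally poor, look at that batch's processing delays and freezing records.

If you only have delayed vials, try a few with a quick thaw into warm medium containing DNase or Benzonase (about 25 to 50 U/mL), then rest them overnight at around 2 million cells/mL. Recount, plate equal live numbers and gate with a viability dye, treating the baselines identically. Continue only if K562 and PMA responses return to near baseline. I wouldn't expect much, since viability can improve simply because dying cells have disappeared. Normalising to PMA won't fix it either, because the flu response also relies on T cells and accessory cells that may have suffered differently.

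Otherwise, exclude the whole box, including any samples that look acceptable, and make the unaffected pairs your primary analysis. Apply one quality threshold to all visits, such as 70% viability plus an adequate positive control. Report the exclusion, check that the excluded participants resemble the rest, and show the full data as a sensitivity analysis. Adjusting for viability is unreliable here because the damage is confined to post-vaccination samples.

If you have paired serum or plasma, you can still recover part of the answer for those participants. Antibodies tolerate warming far better than cells, so testing it with flu antigen on one healthy donor's NK cells will show whether vaccination changed antibody-dependent activation, although it won't capture changes in their own cells. Read CD107a and analyse each vaccine type separately. A rise is plausible after intramuscular vaccination, but results are mixed, so check the direction with a few pairs first.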